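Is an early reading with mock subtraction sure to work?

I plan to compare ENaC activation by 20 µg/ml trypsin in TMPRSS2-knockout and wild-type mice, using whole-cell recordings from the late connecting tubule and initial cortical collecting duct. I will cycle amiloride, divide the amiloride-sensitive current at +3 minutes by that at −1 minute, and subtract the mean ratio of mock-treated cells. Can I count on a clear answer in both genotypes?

Best answer: It is the right design, though it cannot guarantee a clear response in both. A responding current usually peaks within 3–5 minutes and then declines, so your early reading avoids the underestimate you would get by waiting for a plateau. Current in this segment also rises without trypsin, and your mocks keep you from counting that as activation.

Expect the clearest answer in the knockouts. Wild-type current rises only about 40%, which can be hard to tell from drift. The subtraction also assumes that drift adds equally to treated and mock cells.

Before committing, follow a few treated and mock cells of each genotype for 10–15 minutes to locate the peak and see the drift. Give each genotype its own mock mean, and keep 2 µg/ml soybean trypsin inhibitor in all trypsin-free baths as a precaution against contamination. Overlay the time courses, since clear activation is much faster than the spontaneous rise.

If the peak falls within 3–5 minutes, proceed as planned. Otherwise, move the reading time for every group.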